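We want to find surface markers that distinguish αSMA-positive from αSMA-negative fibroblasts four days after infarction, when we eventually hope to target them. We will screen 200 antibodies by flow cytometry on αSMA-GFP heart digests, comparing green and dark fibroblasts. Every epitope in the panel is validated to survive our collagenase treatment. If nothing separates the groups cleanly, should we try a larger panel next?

Enzymes stripping the surface would be most people's first suspect, but your validated epitopes rule that out.

Look instead at the assumption that a genetic switch has taken full effect by the day you need it. When it hasn't, unaffected cells remain on the wrong side of the comparison and mute the result. In flies, a death gene can clear nearly all targeted neurons by adulthood while leaving much of their material during development, where it possibly keeps guiding neighbouring cells.

Your reporter is similarly convincing late and incomplete early, probably because GFP trails the protein. A perfect myofibroblast marker would stain your green cells and a large part of the dark group too. You would discard it as nonspecific, and a larger panel would face the same trouble.

At day 4, GFP misses about 80% of αSMA-positive cells, even though most green cells are genuine, so dark cells cannot be your negative reference. Agreement exceeds 90% both ways by day 10, but you need early markers. Repeat the existing panel, applying viability dye and surface antibodies first, then fixing, permeabilizing and staining αSMA. Set thresholds with fluorescence-minus-one controls and identically processed uninjured fibroblasts. Compare protein-positive cells with those lacking both protein and GFP, which should reveal candidates that the mixed group concealed.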